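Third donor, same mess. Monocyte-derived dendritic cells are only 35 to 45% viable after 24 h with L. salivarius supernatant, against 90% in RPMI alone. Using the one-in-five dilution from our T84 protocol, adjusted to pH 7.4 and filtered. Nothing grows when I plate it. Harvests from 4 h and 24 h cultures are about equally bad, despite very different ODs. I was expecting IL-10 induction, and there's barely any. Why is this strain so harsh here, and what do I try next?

I'd suspect the broth rather than the strain. Equal toxicity at very different ODs points to something present from the start, and 20% bacterial medium, presumably MRS, is a lot for dendritic cells even if T84 tolerate it. A few percent MRS can harm sensitive cells, even at neutral pH. The cell death could explain the missing IL-10.

With your next donor, compare supernatant and identically processed uninoculated broth in twofold steps from 4% to about 0.06%, since their limit could be below 1%. Keep 20% only as a reference. Measure viability and IL-10 at 24 hours, including 100 ng/mL LPS alone and with the low doses, since some supernatants only boost stimulated IL-10.

Matching toxicity confirms the broth. Compare IL-10 only at doses where both leave viability near your RPMI control, because a matched control can't correct for dying cells. If those doses are inactive, incubate washed bacteria in antibiotic-free RPMI for 4 to 6 hours, then neutralise and filter, or try heat-killed bacteria at ten per cell.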